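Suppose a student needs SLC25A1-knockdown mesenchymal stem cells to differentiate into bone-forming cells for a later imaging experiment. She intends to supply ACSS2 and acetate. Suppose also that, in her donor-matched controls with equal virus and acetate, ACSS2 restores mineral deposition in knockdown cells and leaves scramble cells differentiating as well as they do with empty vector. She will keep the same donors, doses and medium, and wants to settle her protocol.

**When does this treatment backfire?** It further suppresses ciliated differentiation in primary human airway basal cells with SLC25A1 knocked down, although ACSS2 elevates total acetyl-CoA. Those cultures call for SLC13A5 and citrate, which give partial recovery.

**Which fact decides her case?** Her matched controls show that differentiation itself returns and that scramble cells are unharmed. She is relying on the outcome she needs, so the reason for the airway effect makes no difference.

**What should she do?** She should keep ACSS2 and acetate at the same doses and proceed to imaging.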